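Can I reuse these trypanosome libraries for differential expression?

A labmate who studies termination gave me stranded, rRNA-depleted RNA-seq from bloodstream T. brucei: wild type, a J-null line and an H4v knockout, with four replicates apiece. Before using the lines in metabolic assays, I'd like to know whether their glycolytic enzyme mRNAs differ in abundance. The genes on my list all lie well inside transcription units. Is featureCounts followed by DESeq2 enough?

Best answer: Yes, that will do the job with the libraries you have.

Library choice becomes a problem with these strains when you use antisense RNA to judge termination. Depletion brings along far more baseline antisense and misses the local peaks caused by J loss, while poly(A) selection largely misses the broad effect of H4v loss. You are measuring sense mRNA, for which the preparations give similar coverage. Stranded counting also keeps the antisense out of your totals, so there is no reason to make a second set.

Run featureCounts with the strand setting appropriate to your kit. Some glycolytic genes occur as nearly identical tandem copies, so count those as families where reads cannot be assigned uniquely. Give DESeq2 the raw counts for all genes, check that the replicates cluster sensibly, and contrast each mutant with wild type. Then extract your enzymes and report their fold changes and adjusted p-values, noting in the methods that the RNA was rRNA-depleted.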